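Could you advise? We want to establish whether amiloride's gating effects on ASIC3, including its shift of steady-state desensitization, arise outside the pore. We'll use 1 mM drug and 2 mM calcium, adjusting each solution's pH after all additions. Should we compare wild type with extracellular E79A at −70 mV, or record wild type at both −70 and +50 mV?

Most people would worry about the drug altering bath pH, but your final adjustment covers that. My concern is asking one substitution to identify a mechanism. When a residue has two jobs, losing both looks like proof of whichever you had in mind. In one membrane protease, the catalytic aspartates also help hold a partner protein, so mutating them makes protection by binding seem to require cleavage.

E79A changes desensitization even without amiloride. You could therefore mistake faulty gating for a missing extracellular site.

Take the second route, with matched pipette solutions, and score every effect separately. For the steady-state curve, condition for 20 seconds with or without drug, then test at pH 6 without it. Expect the shift to shrink to about 0.1 units at +50 mV, probably because the blocker is expelled from the pore. Measure desensitization rate and the pH 7 to pH 6 current ratio too, since those effects persist and suggest a site outside the membrane field.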